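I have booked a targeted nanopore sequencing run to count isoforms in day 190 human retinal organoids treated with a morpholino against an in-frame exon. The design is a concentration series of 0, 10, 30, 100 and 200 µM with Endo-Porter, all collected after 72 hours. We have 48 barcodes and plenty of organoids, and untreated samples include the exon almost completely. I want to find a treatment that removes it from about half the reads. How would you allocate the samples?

Spend the barcodes on duration and dosing frequency. A curve taken at 72 hours will steer you toward high concentrations because the low dose has barely begun to act, and injury becomes a concern at around 25 µM. Given a month, a single 10 µM treatment may yield about one-third skipping, while weekly treatment may pass your target.

1. Check that 10 µM is tolerated by measuring lactate dehydrogenase in the medium.
2. Set up four arms at that concentration: targeting oligo once, targeting oligo weekly, and a control oligo on each schedule. Keep feeding identical and record it.
3. Collect three replicates per arm at weeks one, two, three and four, which uses all 48 barcodes.
4. From reads spanning both flanking exons, compute 100 × skipped reads / (skipped reads + exon-containing reads). Verify the result by quantitative PCR.
5. Keep spare organoids in each arm. If week four is highest, the peak remains unknown, and you can extend treatment before considering more concentrated oligo.

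Few data support these yields, so let your time course confirm them for this exon.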